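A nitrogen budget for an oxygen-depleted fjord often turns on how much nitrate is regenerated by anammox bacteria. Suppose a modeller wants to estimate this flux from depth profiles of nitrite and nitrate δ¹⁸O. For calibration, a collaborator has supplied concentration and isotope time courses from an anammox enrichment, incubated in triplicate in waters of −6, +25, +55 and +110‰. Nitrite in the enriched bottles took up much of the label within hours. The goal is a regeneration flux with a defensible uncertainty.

The flux inherits any calibration bias. Such quick labelling signals rapid nitrite–water oxygen exchange. Enriched water magnifies errors in modelling that exchange, and a joint fit hides them inside the isotope effects.

First fit each bottle alone. Plot every parameter against water δ¹⁸O, including the combined nitrate term E = ⅔εoxidation + ⅓εwater, which can be precise yet biased. Pool only if nothing trends. Otherwise, calculate the flux with the near-natural estimates, repeat across the full range, and report that spread as model uncertainty. Even the near-natural values are not proven unbiased.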